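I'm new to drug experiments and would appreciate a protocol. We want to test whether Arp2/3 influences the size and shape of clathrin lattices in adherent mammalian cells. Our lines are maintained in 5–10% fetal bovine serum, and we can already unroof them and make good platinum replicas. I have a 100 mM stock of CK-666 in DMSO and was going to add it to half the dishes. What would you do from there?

Lower the serum before you add anything. At your usual concentrations, much of the branched actin withstands CK-666, and you would underestimate what Arp2/3 does. This rests on qualitative evidence, and the times below are workable choices that may exceed the minimum, so step 5 is essential.

1. Switch attached cultures to DMEM plus 0.1% serum about 18 hours ahead.
2. Mix 4 µL of stock into 2 mL of L-15 plus 0.1% serum to make 200 µM. Treat for 4 hours at 37°C without supplemental CO₂.
3. Run a starved 0.2% DMSO group and a 10% serum group alongside. Judge the drug against the former, because starvation alone increases the size and number of flat lattices.
4. Put coverslips straight into ice-cold buffer made of 100 mM PIPES-KOH at pH 6.9, 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. Sonicate for one second and fix in 2% glutaraldehyde without delay.
5. In every group's micrographs, score what proportion of lattices contact branched actin. It should be evident in controls and missing from most treated lattices, though unbranched filaments will remain. If it is still widespread, you cannot interpret a negative result.
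6. Sort lattices into flat, domed and spherical classes and measure their areas. You should see more and bigger flat ones and fewer curved ones. Verify the size change by fluorescence in whole cells.
7. For reversibility, wash into warm L-15 with 10% serum and unroof at 30-second intervals. Recovery can be nearly complete in two minutes. Switch the vehicle group too, since you are also restoring serum.

Watch for rods, probably of actin and cofilin, which may signal stress. For a line that detaches, drop the overnight starvation and try 100 µM for 4 hours in 0.1% serum. A line that cannot bear low serum can stay in its normal medium, provided you report incomplete inhibition. Limit your conclusions to the substrate-attached membrane.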